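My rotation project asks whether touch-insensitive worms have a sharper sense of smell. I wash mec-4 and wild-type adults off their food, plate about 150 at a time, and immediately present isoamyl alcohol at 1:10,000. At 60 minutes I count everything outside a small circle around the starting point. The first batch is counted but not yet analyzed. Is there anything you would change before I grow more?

Yes, present the odor later. Washing clumps mec-4 for roughly 15 minutes, so the mutants meet an older gradient, which could hide the enhancement you are seeking. Omitting the starting circle does not undo that late start. Plate both strains without odorant or azide, wait 15 minutes, and confirm that they have separated. Then spot odorant and solvent, adding azide to both spots 5 minutes afterward. After a fixed period of more than 2 hours, count only worms paralyzed at the spots and calculate (odor − control) / (odor + control).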